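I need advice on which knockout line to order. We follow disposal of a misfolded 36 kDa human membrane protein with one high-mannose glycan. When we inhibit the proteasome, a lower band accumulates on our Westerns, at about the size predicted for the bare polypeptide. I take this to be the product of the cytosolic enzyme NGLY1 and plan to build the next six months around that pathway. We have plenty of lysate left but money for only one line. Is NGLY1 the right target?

A band near the predicted polypeptide size can carry one sugar or none, and those forms can migrate differently despite being only 203 Da apart. This matters for your order because NGLY1 removes the whole glycan, whereas cytosolic ENGase leaves one GlcNAc. A molecular weight ladder cannot distinguish their products.

Make a reference for each from lysate containing the high-mannose form. Complete Endo H digestion mimics ENGase. Complete PNGase F digestion, with nonionic detergent added after SDS denaturation, mimics NGLY1, including its conversion of asparagine to aspartate. Blot undigested lysate, the two digests and your inhibitor sample side by side, with yours next to PNGase F. Keep the bands fine and evenly loaded.

Above all, confirm on repeat gels that the Endo H reference runs higher, since precedent for this is slim. If it does, a match to PNGase F favours ordering NGLY1, while a match to Endo H points toward ENGase. Redigesting your band cannot exclude a single GlcNAc, which resists PNGase F. If the references overlap, get mass spectrometry before buying.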